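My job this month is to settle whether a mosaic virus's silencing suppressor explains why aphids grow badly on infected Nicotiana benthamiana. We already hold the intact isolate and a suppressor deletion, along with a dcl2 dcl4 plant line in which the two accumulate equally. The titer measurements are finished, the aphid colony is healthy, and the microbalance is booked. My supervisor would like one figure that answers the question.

The usual move is to weigh aphids under both viruses in the silencing-deficient line, but that assumes the line changes only titer. It could also turn a plant that aphids avoid eating into one that harms them as they eat. I might get identical bars with the suppressor doing something substantial.

So I need six groups: mock, intact and deletion on each genotype. Intact virus on normal plants is what I'm trying to explain.

For each group I'll follow 24 or more day-old nymphs for five days, taking ln(final/initial weight)/days. Then everyone, mocks included, goes onto healthy normal plants for another growth interval. About 15 other adults per group get 12-hour electrical penetration graphs. Against each genotype's own mocks, I'll call reduced ingestion plus recovery deterrence, and normal or greater ingestion without recovery toxicity. Recovery alone won't settle it.

Suppose ordinary infection deters. If the deletion also deters once its titer is restored, the suppressor isn't required as the trigger. If intact virus seems toxic only in the mutant, that is a latent activity, which doesn't explain ordinary infection. I'll check against plants expressing single and paired viral proteins. The precedent is narrow, so I can't assume either outcome.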